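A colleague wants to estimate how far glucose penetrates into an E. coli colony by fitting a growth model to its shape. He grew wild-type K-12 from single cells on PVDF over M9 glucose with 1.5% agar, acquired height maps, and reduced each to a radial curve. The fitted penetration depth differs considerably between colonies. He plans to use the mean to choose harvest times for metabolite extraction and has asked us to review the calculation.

The usual approach is to fit radial averages and treat the scatter as noise, but it assumes that each colony is symmetric about its axis. Motile K-12 can travel across a filter even when the agar underneath is hard, and the resulting colonies are uneven. Averaging a short, steep side with a long, shallow side creates a profile that belongs to neither. His model may therefore be attributing cell movement to glucose penetration, and taking the mean will not reliably cancel that error.

We recommend new data from a flagellin deletion strain, ΔfliC, before any harvest times are chosen. It should carry a constitutive chromosomal fluorescent label and serve as the control and the parent of all later mutants and reporters. Adhesin and matrix genes, including flu and fimA, should stay, since symmetry does not require their removal.

He should give it five hours in LB, followed by an approximately 1:5,000 dilution into M9 plus 0.5% glucose and 16–22 hours of shaking at 37°C, with back-dilution keeping OD600 below 0.6. Next he should filter cells onto sterile 0.45 µm PVDF discs, 5 mm across, confirming microscopically that they lie singly and far apart. The discs go straight onto M9 glucose with 1.5% agar, 8 mL per 35 mm dish, cells uppermost, at 37°C.

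A 24-hour pilot beside the wild type is needed, because the improvement is known only qualitatively, for one background, membrane and medium. Fitting can resume once outlines are circular, directional profiles agree and independent replicates overlay. The fit should reproduce local slopes as well as overall dimensions.

He must use the outer surface, since the anoxic center fluoresces poorly, and match ages tightly, since exponential growth gives way to linear growth near 24–32 hours. Extractions should use the same strain. The estimate will not describe native architecture that relies on flagella.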